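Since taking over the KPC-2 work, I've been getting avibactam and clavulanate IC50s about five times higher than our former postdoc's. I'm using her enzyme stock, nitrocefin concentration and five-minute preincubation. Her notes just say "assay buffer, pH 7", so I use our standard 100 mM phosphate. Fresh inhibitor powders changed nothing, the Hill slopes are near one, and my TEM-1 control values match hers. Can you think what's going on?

My best bet is the buffer. Phosphate competitively inhibits KPC-2, probably by occupying the pocket that binds both inhibitors' anionic groups, and 100 mM is over ten times its Ki. That could easily raise your IC50s fivefold with normal Hill slopes if she used HEPES or much weaker phosphate. TEM-1 is barely affected by phosphate, so matching values vouch for your inhibitors without clearing the buffer.

Run both inhibitors on one plate at pH 7 in 100 mM phosphate, 10 mM phosphate, 10 mM phosphate with 200 mM NaCl, and 10 mM HEPES with 150 mM NaCl. If the IC50s fall in weak phosphate and rise again with salt, it's ionic strength. If they stay low despite the salt, it's phosphate itself. Compare uninhibited rates too, since phosphate also raises the apparent nitrocefin Km.

If buffer makes no difference, check your final KPC-2 concentration, because the same stock needn't mean the same dilution. Excess enzyme depletes avibactam, and KPC-2 hydrolyses clavulanate. Repeat with fivefold less enzyme and see whether the IC50s drop. After that, check the preincubation temperature and the read window, as both inhibitors are time dependent.

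Her old plate files or a methods section may reveal the recipe, and a quick message is worth sending. If you can't recover it, fix one fully specified buffer and remeasure the reference inhibitors in it, keeping her values as a separate series. I'd use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Keep the HEPES dilute, since high concentrations also raise Km, and keep phosphate carried over from stocks below about 0.5 mM.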